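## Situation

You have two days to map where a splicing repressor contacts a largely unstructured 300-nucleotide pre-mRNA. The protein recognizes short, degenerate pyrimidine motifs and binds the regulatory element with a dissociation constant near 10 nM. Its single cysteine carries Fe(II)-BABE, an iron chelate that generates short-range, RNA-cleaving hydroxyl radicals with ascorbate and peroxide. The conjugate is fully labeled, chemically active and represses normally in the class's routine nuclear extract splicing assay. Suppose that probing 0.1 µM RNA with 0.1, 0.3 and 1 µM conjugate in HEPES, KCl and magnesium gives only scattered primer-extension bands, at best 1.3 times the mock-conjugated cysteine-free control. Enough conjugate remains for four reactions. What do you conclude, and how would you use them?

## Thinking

Bands at 1.3 times background do not make a contact map, but neither do they show an absence of binding. With RNA and protein both well above the dissociation constant, most of the protein at the lowest dose should be bound. Dead reagent is unlikely because the conjugate is active, and normal repression argues against damage from labeling. HEPES scavenges some radicals, but should not abolish cleavage immediately beside the iron.

Where, then, is the bound protein sitting? An unstructured 300-nucleotide RNA probably offers many short pyrimidine runs, each with several possible registers. At one protein per RNA, different molecules carry it in different places. At ten per RNA, weaker sites fill as well. Each iron cuts inefficiently, and primer extension adds all those positions together, so plentiful binding could yield only faint, scattered bands. More conjugate or longer cleavage would not sharpen them.

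Trimming the RNA would remove decoy sites, but would presuppose the answer and leave the register free. Competitor RNA might reduce weak binding, yet would also leave the protein able to shift within the element. The cysteine could simply point away from the RNA, which I cannot exclude, although making another conjugate is unrealistic in two days.

There is one setting where this conjugate is known to act properly. In nuclear extract, other proteins cover much of the exposed RNA, and partners may hold the repressor in a defined position. Extract brings radical scavengers and peroxide-consuming enzymes, so signal could suffer, but only your protein carries the tethered iron and your primer reads only your transcript. The cruder mixture could therefore give the cleaner map.

My best reading is that the purified complex is positionally heterogeneous, though rescue is far from certain. I would spend the remaining conjugate probing in extract under the conditions that give repression, with two reactions on the first day and two independent repeats on the second. Keep glycerol as low as repression permits, and run the mock-conjugated control in the same extract, mapping only clusters that reproducibly rise above it.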